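To learn whether rest protects cells from stress, biologists compare the survival of resting and cycling cells. But stress sends many cycling cells into rest, and their better survival lifts their original group's average. Protection looks weak until these converts are analysed separately.

To rank gene-editing guides, others inject a target plasmid into zebrafish embryos. Whole-embryo DNA understates editing, probably because untouched cytoplasmic copies swamp the edited nuclear ones. In both cases, an effect shrinks because the measurement merges populations that behave differently.

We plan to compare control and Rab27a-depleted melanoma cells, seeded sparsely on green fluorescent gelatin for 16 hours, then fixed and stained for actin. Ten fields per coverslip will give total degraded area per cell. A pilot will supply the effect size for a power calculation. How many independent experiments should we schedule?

That total also merges two populations, holes under cells and holes elsewhere, and the steadier one will mute the other. Under-cell holes could mask a distant response as cytoplasmic plasmid seems to mask editing. The pilot would then suggest a slight effect, and we might budget for needless repeats or abandon the project. Here no physical fractionation is needed, since an image mask separates the parts.

Distant degradation, probably caused by protease released on vesicles, can change far more than local degradation. Settle the replicate number as follows.

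1. Match density and incubation time, and include a coverslip without cells to estimate false spots.
2. Make a filled actin mask, and count spots inside and outside it blind.
3. Report the percentage of degrading cells, inside spots per degrading cell, and outside spots per cell-free area.
4. Track both lines on the same gelatin every 10 minutes for 16 hours, since distant spots could be footprints.
5. Calculate power for each readout separately, scheduling at least three independent experiments.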